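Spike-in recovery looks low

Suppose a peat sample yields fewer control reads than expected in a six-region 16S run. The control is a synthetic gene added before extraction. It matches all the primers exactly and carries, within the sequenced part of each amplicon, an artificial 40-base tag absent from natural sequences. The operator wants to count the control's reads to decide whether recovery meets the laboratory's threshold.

The first thing most people would do is count reads matching the control, and that is correct. Assigning reads to one sequence becomes a problem when other candidates are identical over the bases read, as most entries in an unclustered 16S database are even with six regions. Here every control read contains a tag that no natural sequence shares, so no peat organism or database entry can tie with it. Count the tagged reads, compare recovery with the usual threshold, and repeat the extraction if it falls short.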